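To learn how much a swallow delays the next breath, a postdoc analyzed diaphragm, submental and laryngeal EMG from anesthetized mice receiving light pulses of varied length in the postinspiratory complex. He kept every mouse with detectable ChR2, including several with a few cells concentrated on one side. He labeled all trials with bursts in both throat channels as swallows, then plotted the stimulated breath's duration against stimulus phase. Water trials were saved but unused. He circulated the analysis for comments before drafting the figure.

The breathing curve depends on the swallow labels, and those need checking first. In mice with scant, unbalanced expression, light can activate both throat muscle groups in reverse order, only while the pulse lasts. The swallow pattern generator may be incompletely engaged in these events, so their effect on breathing cannot be assumed to match a swallow's. He should rebuild the figure as follows.

1. Use the saved water trials to establish normal timing in each mouse. Note any animal that failed to swallow, since it may have been too deeply anesthetized.
2. Subtract submental peak time from laryngeal peak time in every paired response.
3. Inspect the shortest pulses for activity after light offset, and regress burst length on pulse length by mouse and pattern.
4. Retain as swallows the responses with a positive lag, activity beyond short pulses, and a slope close to zero. Put clear paired bursts with a negative lag, confinement to the pulse, and a positive slope in an atypical mixed class. Score mainly laryngeal, pulse-following activity and absent responses as two further classes, and flag uncertain trials.
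5. Confirm that water swallows pass the timing criteria. Avoid a size requirement, as genuine optical swallows can have about half the submental amplitude and be about a third briefer.
6. Obtain blinded neuron counts for both sides, and compare the classes with total count and asymmetry without imposing a cutoff.
7. Divide each stimulated cycle's duration by that of the preceding cycle, and plot this against stimulus phase for each class. Compare at matched phases and pulse lengths, because swallows favor inspiration and early postinspiration.

Only the verified swallows belong in his estimate, and mice with atypical responses deserve a separate panel. The reversed pattern has limited support and is unestablished in awake animals or at other sites, so his own traces must decide which mice show it.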